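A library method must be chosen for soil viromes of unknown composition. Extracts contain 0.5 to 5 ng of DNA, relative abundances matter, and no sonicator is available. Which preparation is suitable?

A single-stranded library preparation, such as IDT's xGen ssDNA & Low-Input DNA kit (formerly Accel-NGS 1S Plus), is the best fit. It accepts these inputs and captures both ssDNA and dsDNA viruses in roughly their original proportions, which matters because ssDNA viruses can be abundant in soil. It also recovers glucosylated, hydroxymethylated DNA like T4's fairly well.

It does require fragmented DNA, and circular genomes must be opened before adapters can attach. The simplest solution is to have the sequencing facility shear the extracts to about 350 bp, or prepare the libraries outright. Use the same input wherever possible, such as 0.5 to 1 ng, and the fewest PCR cycles the manual recommends for it, with unique dual indexes.

If everything must be done in house, the choices are as follows:

- Enzymatic fragmentation with ligation, such as NEBNext Ultra II FS, is the best fallback and the first choice if only dsDNA viruses matter. Start with 10 to 15 minutes of fragmentation at 37 °C, adapter diluted 1:25 and about 8 to 12 cycles. Report the results as dsDNA viromes.
- Tagmentation, such as Nextera XT with 1 ng, is convenient for many samples, but it largely misses ssDNA and underrepresents low-GC genomes and those modified like T4's.
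- Enzymatic fragmentation before the single-stranded kit is possible, but needs validation because the enzymes may cut ssDNA and dsDNA very differently.

Avoid multiple displacement amplification, which greatly overrepresents small circular ssDNA genomes and can almost entirely lose genomes modified like T4's. All of these methods miss RNA viruses and may undercount phages with other heavy base modifications.

Before committing the samples, pilot two or three extracts alongside an extraction blank and a known mixture of ssDNA and dsDNA phage genomes, such as M13 and lambda. Avoid phiX174, since its reads are routinely removed as the Illumina control. If the mixture works but the soil libraries fail, humic inhibition is likeliest, and an inhibitor removal column usually helps. Remove any adapter dimer with another 0.8× bead cleanup before pooling.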